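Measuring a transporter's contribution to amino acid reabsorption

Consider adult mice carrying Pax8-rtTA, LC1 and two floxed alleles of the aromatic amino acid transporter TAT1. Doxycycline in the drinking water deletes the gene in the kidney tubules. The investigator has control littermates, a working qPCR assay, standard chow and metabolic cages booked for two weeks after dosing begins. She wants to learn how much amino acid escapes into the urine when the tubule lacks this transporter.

Urine collected at two weeks could make an important transporter look dispensable. Tubular cells are long-lived and can keep a stable protein for weeks after its mRNA disappears. In cortex, where most amino acids are reabsorbed, well over half may remain.

Plan for five weeks instead. Give both genotypes 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30. By day 28, divide mice induced at the same age between isocaloric 18% and 40% casein diets, since spare capacity can conceal a defect at normal intake. Habituate them to metabolic cages on days 32–34, offering food for 16 hours from lights-off. Collect urine on days 35–36 for a full amino acid panel, then take plasma and kidneys.

Immunoblot cortical and medullary membranes separately, because whole kidney can obscure slower cortical loss. Using normalized signals, depletion equals 1 − (knockout/control), and it should reach about 90% in cortex.

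This schedule rests on limited evidence from another transporter, LAT4, so check it with pilot blots at two, four and five weeks.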